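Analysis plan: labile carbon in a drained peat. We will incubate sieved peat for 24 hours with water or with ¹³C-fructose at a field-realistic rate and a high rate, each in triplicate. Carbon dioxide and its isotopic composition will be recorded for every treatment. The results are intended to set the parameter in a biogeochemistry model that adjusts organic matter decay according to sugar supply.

Heavy glucose inputs lower native respiration but raise gross nitrogen mineralisation in spruce organic soil, and fructose may do likewise in peat. We will therefore label all jars equally with ¹⁵N-ammonium and extract parallel sets at 0, 4 and 24 hours. From ammonium-N (M), its ¹⁵N excess (E) and time (t), gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Both fluxes will be expressed as differences from controls. If their signs conflict, we will report both and will not reduce the model's decay rate on the strength of CO₂.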